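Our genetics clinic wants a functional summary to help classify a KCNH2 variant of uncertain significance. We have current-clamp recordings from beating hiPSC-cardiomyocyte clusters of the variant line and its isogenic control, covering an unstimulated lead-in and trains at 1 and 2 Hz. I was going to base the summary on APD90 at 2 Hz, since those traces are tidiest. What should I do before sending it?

Analyse the lead-in before calling this variant functionally normal. Pacing can mask prolongation, probably because stimuli arrive before late-diastolic voltages diverge. Using at least ten consecutive stable beats without holding current, compare APD90, take-off potential and upstroke velocity. Match cycle lengths if the longer-APD line is slower.

Use 1 Hz for the paced comparison, since 2 Hz preferentially loses long-APD clusters. Send both APD90 results, corrected for two tests, with capture fractions. Evidence for this masking is limited, so corroborate any spontaneous-only difference with hERG deactivation kinetics.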